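If a protein won't wash off a bacterium, must it be bonded to the wall? It may resist salt and detergent, and emerge only on wall digestion, yet simply be trapped or tightly bound. Establishing anchorage takes a mutant lacking the anchoring machinery, or chemical identification of the bond. More generally, surviving a clean-up shows only that something escaped that particular clean-up.

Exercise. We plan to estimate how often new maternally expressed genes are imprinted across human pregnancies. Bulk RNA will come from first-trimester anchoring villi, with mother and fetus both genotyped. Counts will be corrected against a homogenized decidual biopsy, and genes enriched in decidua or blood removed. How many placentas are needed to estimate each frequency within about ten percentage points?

Solution. About a hundred informative placentas would do, provided each call reflected fetal expression. But dissection and filtering are our washes, and the remaining maternal bias is our stubborn protein. Anchoring villi attach directly to maternal tissue, so the bias could come from adherent cells. We would overestimate the frequency, and might mistake variable dissection for variation between pregnancies.

In mice, correction against bulk decidua can normalize most genes while missing those of the thin maternal border, probably because it is diluted in the reference and retained on the placenta. Strong maternal bias without decidual or blood enrichment consequently leaves trophoblast allele use unknown. The evidence is limited, and in humans this is a suspicion to test before recruiting.

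Begin with a pilot. Localize candidate transcripts in sections spanning the attachment site, and measure alleles in trophoblast of verified fetal genotype. Real imprinting should persist there. For any gene also expressed by bordering maternal cells, collect the hundred measurements from verified trophoblast.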